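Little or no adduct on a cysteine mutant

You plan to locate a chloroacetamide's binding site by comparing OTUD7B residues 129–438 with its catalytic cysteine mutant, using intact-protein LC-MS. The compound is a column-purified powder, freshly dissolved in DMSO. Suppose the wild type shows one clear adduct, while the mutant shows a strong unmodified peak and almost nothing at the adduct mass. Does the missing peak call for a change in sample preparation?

No change is needed. There is a preparation problem associated with this OTUD7B construct, recognised from screening work without controlled follow-up: its protein signal is lost with crude chloroacetamide libraries that have been quenched with hydroxylamine. A purified powder in DMSO brings no quench into the incubation. That excludes the problem, whether it works by destabilising the protein or by obstructing detection.

Read the spectra as you would for any site-mapping experiment. Deconvolute both with the same settings, and identify each unmodified mass from the corresponding DMSO sample. Look for the adduct at that mass plus the compound's mass, less about 36.5 Da for hydrogen chloride. Express its intensity as a percentage of the modified and unmodified protein together.

One addition on the wild type and almost none on the mutant is the expected pattern for a compound that reacts at the active site. Keep the preparation as it is, and report that labelling depends on the catalytic cysteine.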